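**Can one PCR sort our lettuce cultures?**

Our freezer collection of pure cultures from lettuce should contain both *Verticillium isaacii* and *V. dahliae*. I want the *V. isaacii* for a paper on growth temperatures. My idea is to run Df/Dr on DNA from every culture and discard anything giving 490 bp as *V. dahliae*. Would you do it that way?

**Best answer:** Sorting by that band assumes only *V. dahliae* gives it, but *Gibellulopsis nigrescens* cultures can too. This is known from one laboratory and may depend on local conditions. The evidence for *V. isaacii* is much thinner, so treat losing your target species as a risk to check.

Run known *G. nigrescens* and *V. isaacii* DNA beside *V. dahliae* and blanks. Sequence your cultures' ITS1/ITS4 products, align with trusted references, trim to equal length and build a tree rooted on *G. nigrescens* NR_149327. Keep every culture until the tree has placed it.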